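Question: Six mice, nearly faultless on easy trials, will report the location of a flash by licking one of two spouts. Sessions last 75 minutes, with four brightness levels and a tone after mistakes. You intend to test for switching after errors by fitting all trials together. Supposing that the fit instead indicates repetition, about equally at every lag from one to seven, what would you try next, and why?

Model answer: The fit treats all trials as one population. If only some carry an effect, the others weaken it or push against it. For example, a wrong-sided rubber hand feels less like one's own yet still seems to feel touch, and averaging the two ratings obscures the loss of ownership.

The corresponding mixture here is of engaged trials and disengaged runs to one spout. Dilution alone would only shrink switching. However, these runs are repetitive and hold a disproportionate share of a skilled animal's errors, so they can flip the sign. Equal weights at every lag suggest such a lasting side bias, which could be mistaken for a reaction to failure.

I would plot repetition against the number of consecutive errors, since a rise also suggests disengagement. My primary analysis would then separate trials with a latent-state model, a hidden Markov model containing a logistic choice rule for each state. I would choose among one to four states by held-out likelihood, refit the history regression within engaged and disengaged trials, and report both beside the pooled weights. If the runs were responsible, both warning signs should fade in engaged trials.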